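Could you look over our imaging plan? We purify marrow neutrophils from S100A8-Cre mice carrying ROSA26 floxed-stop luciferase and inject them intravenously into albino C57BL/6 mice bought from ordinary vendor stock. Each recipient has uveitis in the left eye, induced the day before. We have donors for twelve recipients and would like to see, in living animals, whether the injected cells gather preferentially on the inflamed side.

The usual approach is to pick the most neutrophil-specific driver and compare the eyes, and its flaw appears when the imaged mouse carries the reporter itself. S100A8-Cre animals have glowing skin, which may be why an inflamed eye can look no brighter than its partner. LysM-Cre is the better starting point for imaging such mice.

Your recipients have no luciferase gene, however. Only the injected cells can make light, so keep your donors and make the ordinary comparison.

1. Check donor cell purity by flow cytometry, and give every recipient the same number.
2. Inject luciferin from one aliquoted batch ten minutes before imaging, and dilate the pupils with phenylephrine.
3. Average three or four exposures, lengthening them if the signal is faint.
4. Using equally sized regions, subtract right eye flux from left eye flux.
5. Compare that difference with recipients whose left eye received a sham injection.

Try a couple of mice first to confirm that enough cells arrive to be seen. The signal is relative and includes cells around the globe, so use histology if you need to show that they entered it.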